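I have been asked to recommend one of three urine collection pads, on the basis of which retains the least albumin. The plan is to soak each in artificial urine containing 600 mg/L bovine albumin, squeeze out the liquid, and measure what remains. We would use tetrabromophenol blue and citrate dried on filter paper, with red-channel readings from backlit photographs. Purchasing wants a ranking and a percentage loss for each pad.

My ranking depends on differences in concentration, so I need a steep and truthful calibration. In saline I would simply use pH 4, which gives two to three times the slope of the conventional pH 3. But artificial urine is buffered, and it reads falsely high with 250 mM citrate at pH 4. Against saline standards, that could make an absorbing pad look harmless.

I'll use 500 mM citrate at pH 4, depositing 5–10 mM dye separately. That restores a saline-like slope. I won't go stronger, because linearity declines. Staying at pH 3 also restores the slope, though its accuracy is unproven.

Even at 500 mM, errors can reach about 40%, enough to scramble my ranking. I'll therefore run triplicate spikes of known concentration in artificial urine alongside the pad extracts and the starting solution. Loss will be 100 × (1 − extract concentration/starting concentration).

If the pads differ by clearly more than the spike errors, I'll recommend the one with the lowest loss. If not, I'll measure the extracts with a validated laboratory assay before choosing.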